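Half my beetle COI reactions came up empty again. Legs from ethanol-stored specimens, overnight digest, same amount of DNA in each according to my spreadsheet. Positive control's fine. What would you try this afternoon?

I'd rerun a few failures at 1:10 with BSA, since my first bet is inhibition from cuticle pigments or leftover ethanol. Equal DNA on the spreadsheet doesn't mean equal amplifiable DNA, especially if it came from absorbance readings.

Take four failures and two successes, and run each neat, at 1:10 and spiked with positive control DNA, with 0.4 µg/µL BSA throughout. Add a short COI or 28S reaction if you have the primers.

- If dilution rescues them or the spike fails, it's inhibition. Dilute or column-clean the rest, and dry the legs fully before the next digest.
- If the spike works and failures cluster by taxon, suspect primer mismatch, particularly if 28S amplifies. Try five cycles annealing at 45 °C followed by 35 at 51 °C, or switch to degenerate barcoding primers.
- If only the short COI works, or the failures are older specimens, degradation is likely. Amplify the barcode in overlapping pieces of 200 to 400 bp.
- If the spike works but nothing else does, there may be too little DNA. Check by fluorescence and try two or three times the template.

While that runs, sort the failures by taxon, collection date and extraction batch. For stubborn specimens, start a fresh digest tonight with crushed legs or thoracic muscle, because intact cuticle keeps proteinase K out.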